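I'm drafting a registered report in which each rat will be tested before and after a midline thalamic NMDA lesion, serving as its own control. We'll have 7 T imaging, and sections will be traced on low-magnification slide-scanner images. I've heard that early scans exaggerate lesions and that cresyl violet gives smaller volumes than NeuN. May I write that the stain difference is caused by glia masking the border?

No, offer that only as a candidate, alongside surviving neurons ceasing to stain for NeuN. You can state firmly that low-magnification cresyl violet gives about half the NeuN volume, and that one-hour T2 brightness identifies successful lesions while overstating them severalfold. Add that outcomes vary across laboratories, and commit to checking yours with one-hour and 24-hour scans of NMDA and vehicle rats, blind tracing of both stains, and high-power inspection of disputed borders. Register the scan for screening and NeuN for size, and describe the stain gap without assigning a cause.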